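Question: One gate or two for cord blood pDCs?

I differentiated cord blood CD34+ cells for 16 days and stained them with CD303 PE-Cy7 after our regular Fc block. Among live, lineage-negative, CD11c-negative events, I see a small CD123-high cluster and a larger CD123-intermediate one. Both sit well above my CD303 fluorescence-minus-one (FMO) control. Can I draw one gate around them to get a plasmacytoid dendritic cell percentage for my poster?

Best answer: Restain first. The intermediate cluster may be catching antibody nonspecifically, probably through CD64. Ordinary Fc block can leave that intact, and your FMO contains no CD303 antibody to expose it.

Combine 2.5 µL each of purified human IgG (titrate your stock) and TruStain FcX with cells in 50 µL total. Wait 15 minutes at room temperature, then stain without washing. Since PE-Cy7 itself can stick, also try IgG plus monocyte blocker. Compared with your regular tube, false signal should nearly vanish while CD123-high cells stay positive. Count those remaining positives.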